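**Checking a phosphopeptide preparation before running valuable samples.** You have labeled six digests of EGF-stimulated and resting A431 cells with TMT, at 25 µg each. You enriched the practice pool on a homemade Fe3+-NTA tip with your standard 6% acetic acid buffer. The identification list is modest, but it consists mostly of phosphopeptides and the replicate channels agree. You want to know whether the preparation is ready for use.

Approving this run would mistake purity for yield. Specificity describes only what eluted, and replicate ratios survive losses because mixed channels disappear in proportion.

**Likely cause.** A buffer suited to unlabeled phosphopeptides can leave TMT-labeled ones in the flow-through. Competition from the acid may contribute, but this is unproven.

**Fix.** Lower the loading acid to 0.5% by making 250 µL of glacial acetic acid up to 50 mL with water alone (about pH 3). Use this to condition the tip and dissolve the desalted sample. After loading, apply 1% trifluoroacetic acid in 80% acetonitrile, then 0.5% acetic acid. Release the peptides with 200 mM ammonium dihydrogen phosphate and desalt them.

**Confirmation.** Divide a labeled pool between the old and new buffers, and compare identifications and shared precursor areas. Dry and desalt the flow-throughs and washes, then re-enrich them with the new buffer. Calculate E/(E+F) from first-pass and second-pass areas, treating it as a ceiling on recovery.

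**Scope.** TiO2 also loses labeled phosphopeptides, but this recipe is not for TiO2.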